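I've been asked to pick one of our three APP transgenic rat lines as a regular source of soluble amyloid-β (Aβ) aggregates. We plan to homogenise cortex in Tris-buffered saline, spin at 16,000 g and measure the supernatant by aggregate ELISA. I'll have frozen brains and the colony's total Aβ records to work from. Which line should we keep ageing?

Total Aβ could mislead me. In 18-month-old mice, tg-UppSwe has far less than tg-ArcSwe or tg-Swe, yet gives the most 3D6-3D6 aggregate ELISA signal after 16,000 g and the least after 100,000 g. That reversal isn't established in rats, so I need a direct comparison. I'll extract several brains per line with our buffer and spin, then assay dilution series with our antibody pair against a wild-type blank. Differences within animal-to-animal scatter will count as ties. I'll keep the line that yields most in our own 16,000 g supernatant.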